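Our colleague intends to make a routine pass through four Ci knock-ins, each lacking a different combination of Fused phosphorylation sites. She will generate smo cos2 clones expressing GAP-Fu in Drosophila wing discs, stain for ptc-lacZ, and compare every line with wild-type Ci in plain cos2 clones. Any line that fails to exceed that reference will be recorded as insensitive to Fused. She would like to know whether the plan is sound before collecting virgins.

A Ci variant that responds to Fu with Cos2 present can be unchanged, or even less active, when GAP-Fu is expressed in clones lacking Cos2. Why activity can fall is unknown. Wild-type Ci can rise all the while, so a working positive control would not protect her from wrong calls.

The shared reference also needs replacing, because variants can differ in Fu-independent activity. Each line needs its own plain cos2 clones.

Most importantly, she should add smo clones expressing GAP-Fu for every variant and wild type, and compare their anterior-posterior borders in normal and kinase-deficient fu^(mH63) discs. Borders can reveal responses that clones miss, while clones expose partial defects that borders hide. Each knock-in should be the sole Ci source, with ptc-lacZ normalized to control borders from the same experiment and full-length Ci stained to check abundance.

She can keep the sensitized assay for lines that rise above their own baseline along with wild type. Where only wild type rises, she should base her verdict on the assays that retain Cos2.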